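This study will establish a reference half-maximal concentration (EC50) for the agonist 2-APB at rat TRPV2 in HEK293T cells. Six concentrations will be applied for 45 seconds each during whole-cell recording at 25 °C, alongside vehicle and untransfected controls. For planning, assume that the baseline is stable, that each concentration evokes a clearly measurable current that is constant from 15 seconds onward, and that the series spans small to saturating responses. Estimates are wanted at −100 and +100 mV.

**Rationale.** End-of-application readings underestimate steady-state current when a response has not finished developing. The cannabinoid C16 behaves that way at rat TRPV2 in HEK293T cells, where its currents rise for minutes at 25 °C even after prior heating has greatly enlarged them. Its curve is therefore collected at 42 °C after a single ramp to about 60 °C.

In the present design, every concentration gives a measurable current that settles with 30 seconds to spare. The readings already represent steady state, so the standard room-temperature analysis applies.

**Procedure.**

1. Record in calcium-free solutions containing the chelator EGTA at 5 mM outside and 10 mM inside. Hold at 0 mV and ramp from −100 to +100 mV at 0.4 V/s once per second.
2. Extract the currents at −100 and +100 mV from each sweep, and keep the two voltages separate throughout.
3. Average the five sweeps before the first application to obtain the cell's baseline.
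4. Average the final five sweeps at each concentration and subtract that baseline.
5. Process the vehicle and untransfected recordings using the same time windows, and display them beside the test responses.
6. Fit each cell's response magnitudes to the Hill equation, I = Imax × Aʰ/(Aʰ + EC50ʰ). Here A is the 2-APB concentration, Imax is the maximal current and h is the Hill coefficient.
7. Treat each cell as one observation. Calculate the mean of log EC50 and its 95% confidence interval, then convert both back to concentrations.
8. For the figure, divide each cell's responses by its fitted Imax, so that strongly expressing cells do not dominate. Include a representative time course with the measurement windows marked.

**Decision.** We will use the 45-second applications as scheduled and report the EC50 and Hill coefficient at each voltage for unheated channels at 25 °C.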